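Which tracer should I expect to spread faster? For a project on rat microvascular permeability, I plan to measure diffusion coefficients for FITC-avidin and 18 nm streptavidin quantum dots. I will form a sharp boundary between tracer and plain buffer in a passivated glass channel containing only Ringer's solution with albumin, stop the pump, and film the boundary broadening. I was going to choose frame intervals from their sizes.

Avidin will spread faster, and choosing intervals by size is right.

Size does mislead when these tracers are perfused over rat microvascular endothelium on a biotinylated capture layer. There the dots give the higher apparent permeability, which need not indicate leaking junctions. Your channel holds only solution between passivated walls. With no cells and no capture surface, you are measuring free diffusion.

Use the Stokes–Einstein relation, D = kT/(6πηr), where k is Boltzmann's constant, T is absolute temperature, η is viscosity and r is hydrodynamic radius. Avidin is roughly 7 nm across, so it should diffuse two to three times as fast as a dot with an 18 nm hydrodynamic diameter.

Subtract background and fit each intensity profile to an error function to obtain the variance of the boundary. Plot that variance against time, and halve the slope to get D. Keep the temperature constant and let the flow settle before fitting. Go ahead with dot frames spaced two to three times farther apart than the avidin frames.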